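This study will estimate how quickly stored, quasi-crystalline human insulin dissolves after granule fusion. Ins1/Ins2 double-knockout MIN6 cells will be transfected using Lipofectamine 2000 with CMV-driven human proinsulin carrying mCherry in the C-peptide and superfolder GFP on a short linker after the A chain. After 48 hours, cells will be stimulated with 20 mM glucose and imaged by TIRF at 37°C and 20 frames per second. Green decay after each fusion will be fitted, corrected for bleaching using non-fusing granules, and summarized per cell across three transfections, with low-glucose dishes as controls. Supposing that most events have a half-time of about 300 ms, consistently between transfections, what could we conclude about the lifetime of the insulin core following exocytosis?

Let's start with what has to dissolve. Native insulin forms zinc hexamers, roughly 5 nm across, which pack closely into a crystal. We are attaching a 27 kDa GFP to each 6 kDa insulin, so every hexamer would carry six barrels, each nearly its own size. Processing removes mCherry with the C-peptide, but GFP stays attached. Even if hexamers form, the native lattice has no room for that much extra protein.

Could untagged insulin build a normal core around a trace of reporter? In ordinary MIN6 cells it might, but we have knocked out both insulin genes. All our insulin is tagged, so disrupted packing is the expected outcome. The granules may still fuse in response to glucose while holding soluble or loosely aggregated cargo.

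Now let's ask what the decay measures. Green fades as reporter passes through the fusion pore and leaves the evanescent field. Free diffusion would take roughly milliseconds to tens of milliseconds, but a 300 ms decay could reflect a restricted pore or dispersal of an aggregate, with no crystal involved. Non-fusing granules correct for bleaching, and our frame rate resolves the decay, but neither supplies a comparison with native insulin.

We could conclude that tagged insulin clears from fusion sites with a half-time of about 300 ms. We could not assign that lifetime to the native core, which these granules probably lack. We would need predominantly untagged insulin, electron microscopy confirming normal cores, and a readout shown to follow the core itself, compared with a soluble cargo marker.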